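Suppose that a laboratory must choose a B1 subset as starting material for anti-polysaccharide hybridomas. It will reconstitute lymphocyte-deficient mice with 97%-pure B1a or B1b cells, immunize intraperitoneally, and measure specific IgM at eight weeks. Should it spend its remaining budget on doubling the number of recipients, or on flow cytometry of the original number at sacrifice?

Purity here is certified at the start of a long growth period. Small differences in expansion compound: a 3% contaminant with a tenfold advantage reaches about 24%. Cells may also switch phenotype, and replication corrects neither change.

One of these processes probably explains why B1a recipients can later contain both subsets and respond as strongly as B1b recipients. A larger experiment could thus give a more precise tie, and the laboratory might choose B1a cells on the strength of antibody from CD5-negative ones. The effect is not found everywhere and needs local verification.

Cytometry is the better purchase. Count each mouse's live lavage cells, gate B1 cells independently of CD5, and calculate B1a and B1b numbers separately, since total B cells would conceal any mixture. Plot specific IgM against each number, with transfer groups marked, before selecting a subset.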